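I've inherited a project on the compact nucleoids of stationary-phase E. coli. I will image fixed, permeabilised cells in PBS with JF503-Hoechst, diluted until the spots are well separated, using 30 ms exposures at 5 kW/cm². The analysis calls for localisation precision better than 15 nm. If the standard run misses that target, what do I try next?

Overlapping emitters would be anyone's first thought in such dense DNA, but my dilution rules them out.

That leaves a component nobody tuned, since the method asks nothing of it. A solvent needn't drive a dye's switching to affect its emission, probably by way of the dye's close surroundings. An apparent hardware limit can then really be a limit of the solution.

Mine is PBS, where about 18 nm is to be expected. With power and exposure already at the top of their usual ranges, I might wrongly decide that I need another microscope.

First I'll exchange the buffer, with three washes, for fresh 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl, corrected to pH 8.0 after mixing. The probe is brighter in this, and reaches about 12 nm. The MEA stays in, as the feared shortening of binding events doesn't materialise. Using the same cells, probe concentration and settings, I'll see whether nearest-neighbour precision on unmerged data clears my target.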